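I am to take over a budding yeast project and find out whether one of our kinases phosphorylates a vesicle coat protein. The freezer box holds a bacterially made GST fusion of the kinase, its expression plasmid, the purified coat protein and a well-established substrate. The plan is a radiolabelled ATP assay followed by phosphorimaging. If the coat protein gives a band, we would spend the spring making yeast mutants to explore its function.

Months of work would rest on that band, so I need to know what it would show. With only the fusion, I could say that this preparation labels the coat protein. The established substrate would tell me the enzyme is active, but I still couldn't say that the kinase does the job without GST.

That distinction is real for human VRK1. Its GST fusion radiolabels both BAF and free histone H3, whereas the cleaved kinase keeps all its BAF labelling and shows none detectable on H3. I don't know whether our yeast enzyme does anything similar, and I can't assume it doesn't.

So my priority is a second form of the kinase. I'll look for a protease site on the plasmid map. If there is one, I'll cleave a portion, remove the GST and protease, and check the product on a gel. For VRK1 with a PreScission site, 22 hours at 4 °C works, followed by glutathione resin to catch GST and the GST-tagged protease. With the same site I can try those conditions and let the gel tell me whether they suit our protein. Without a site, I'll replace GST with a His tag.

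Next I'll measure both enzyme concentrations and match them in moles. I'll run each form on the coat protein and on the established substrate, all four reactions together, and keep the signals short of saturation.

Could I get away with a kinase-dead fusion instead? No, because losing the band would only implicate the active site. The tag might still be required. Repeating the original assay wouldn't separate those possibilities either.

If the established substrate is labelled equally and the coat protein band goes missing without GST, I'll log that band as belonging to the fusion preparation. If the GST-free kinase labels the coat protein as well, I'll start on the mutants.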